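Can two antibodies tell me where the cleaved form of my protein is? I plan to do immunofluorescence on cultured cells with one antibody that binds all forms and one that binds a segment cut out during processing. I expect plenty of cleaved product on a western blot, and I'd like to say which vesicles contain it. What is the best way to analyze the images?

Most people compare the stains and call anything seen only with the all-forms antibody cleaved, but antibodies can disagree without detectable cleavage. This happens with TRAP in MDA-MB-231 cells, where a total-TRAP antiserum marks vesicles missed by an antiserum to the precursor's loop even when blots show no cleaved form. How far that extends to other proteins is an open question, so check your pair first.

Get cells that have precursor and no detectable cleaved product on a reducing blot. Don't assume an inhibitor will produce them. Stain them next to your experimental cells with each antibody, using matched settings. To compare how punctate the stains are, sum each z-stack and calculate 100 × standard deviation / mean pixel intensity over each cell's cytoplasm. Higher means more punctate.

If the control stains well and the extra vesicles appear only where there is cleavage, make a provisional assignment. A strong cleaved band alone won't do, because a lysate doesn't show which vesicles supplied it. If your control has the extra vesicles too, or you lack one, report which antibody stained them and leave the form open.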